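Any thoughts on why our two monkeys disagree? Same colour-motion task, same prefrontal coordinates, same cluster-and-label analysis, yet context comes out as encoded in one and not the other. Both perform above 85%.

My best bet is that context narrowly makes the cut in one monkey and narrowly misses in the other, since cluster-and-label methods turn small differences into yes-or-no answers. Match neuron and trial counts, bootstrap a few hundred times, and see how often context is selected in each. If you keep only the top-scoring variable set, see whether context appears in the next size up, since pooling variable sessions may merge clusters and hide a real variable. Also decode context directly on held-out trials. If both decode well, the labelling is probably missing mixed selectivity, so report decoding and per-neuron regression instead.

If only one decodes, suspect sampling, as identical coordinates can reach different areas. Check sites against MRI or microstimulation landmarks. If context was blocked, also rule out drift mimicking it.

Finally, their strategies may differ. Ignoring context can earn 75% when half the trials are congruent, so compare accuracy on conflict trials, and report the animals separately if they diverge.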